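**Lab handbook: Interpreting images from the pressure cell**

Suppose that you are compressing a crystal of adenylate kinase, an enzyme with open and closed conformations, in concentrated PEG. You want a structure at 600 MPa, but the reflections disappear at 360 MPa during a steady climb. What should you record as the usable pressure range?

1. Record only that this ramp failed, because a crystal's tolerance can depend on its pressure history.
2. Repeat normally with another crystal, because one failure may be accidental.
3. If the loss recurs, hold a fresh crystal overnight near 240 MPa, then climb. Two-thirds of the failure pressure is a starting guess. Such a hold preserves diffraction in one H-Ras crystal form, but may not help this kinase.
4. Judge by the images at 600 MPa. If they are usable, adopt the hold. Otherwise, try a much slower ramp, another medium or another crystal form.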